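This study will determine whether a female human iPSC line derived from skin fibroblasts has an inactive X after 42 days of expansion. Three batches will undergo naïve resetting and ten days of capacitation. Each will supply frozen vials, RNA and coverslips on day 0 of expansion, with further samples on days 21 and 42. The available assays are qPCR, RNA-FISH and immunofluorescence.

Cells will be expanded in E8 on Geltrex at 5% oxygen. XAF (XAV939, Activin A and FGF2) will not be used for production because, although it maintains Wnt inhibition, it allows faster erosion of the inactive X and eventual loss of XIST. Since this preference rests on sparse evidence, a portion of each batch will be kept in XAF as a check.

The primary outcome will be eroded nuclei divided by all scorable nuclei, reported by batch, medium and day. Erosion will require absence of both the XIST cloud and the H3K27me3 domain, together with biallelic XACT. Nuclei with overlapping XIST and H3K27me3 will be classed as inactivated regardless of XACT, which can remain on a newly silenced chromosome. Other patterns will be listed separately.

XIST qPCR every few passages, relative to day 0, will be supporting evidence only, because naïve cells also express XIST. Bulk XACT and karyotype will not inform classification. A continuing rise in erosion will trigger a restart from frozen vials and an earlier harvest, as E8 gives only temporary protection.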